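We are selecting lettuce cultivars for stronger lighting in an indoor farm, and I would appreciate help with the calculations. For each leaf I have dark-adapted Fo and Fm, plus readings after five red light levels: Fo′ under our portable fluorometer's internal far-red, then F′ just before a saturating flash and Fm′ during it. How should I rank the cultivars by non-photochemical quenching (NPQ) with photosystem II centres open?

Test the fluorometer before ranking anything. Its internal far-red may boost the measuring light, lifting Fo′ but leaving your dark Fo untouched. Since those values are close together, a direct comparison could miss much of the quenching.

1. Using your lettuce settings, read an inert fluorescent standard with and without far-red to obtain g = on/off. Look for additive offsets with a non-fluorescent blank.

2. Divide everything recorded under far-red by g.

3. Deduct a constant photosystem I signal throughout. If you cannot measure it, see whether the ranking survives a range around 30% of Fo.

4. Rank on NPQopen = (Fo/Fo′ − 1) × Fm/Fo at matching light levels, always using measured Fo′.

5. For each leaf, fit Fm/F′ − 1 against NPQclosed = Fm/Fm′ − 1, keeping only points with the red light off and centres reopened. Each pair spans under a second, leaving little time for relaxation. Expect a slope matching NPQopen/NPQclosed and an intercept near Fm/Fo − 1. If they disagree, revisit the calibration and the completeness of reopening.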